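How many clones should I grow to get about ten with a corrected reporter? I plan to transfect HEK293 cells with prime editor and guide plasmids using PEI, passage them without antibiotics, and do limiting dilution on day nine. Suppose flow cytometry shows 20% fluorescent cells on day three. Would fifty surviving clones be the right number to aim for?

Size the cloning from a reading taken on day nine, when you plate. In unselected HEK293 reporter cultures, the prime-edited fraction falls considerably after day three, especially with PEI. This happens even though the correction is permanent and corrected cells grow normally after sorting and recovery. Fifty clones would probably leave you short.

Swap PEI for FuGENE 6, TransIT-LT1 or Lipofectamine LTX. Each gives more edited cells and a smaller loss, though some loss remains. Read replicate cultures on days three and nine. A drop larger than their scatter tells you the first number overstates your yield.

Then use clones needed = 10 / day-nine edited fraction, and divide by your usual clones per seeded well to get the number of wells. That gives ten on average, so seed spares.

If you need richer pools routinely, you can integrate a selectable editor driven by CAG instead of CMV, checking its expression before blaming the guide for weak editing. For this round, change reagent and settle the plate count on the morning you dilute.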